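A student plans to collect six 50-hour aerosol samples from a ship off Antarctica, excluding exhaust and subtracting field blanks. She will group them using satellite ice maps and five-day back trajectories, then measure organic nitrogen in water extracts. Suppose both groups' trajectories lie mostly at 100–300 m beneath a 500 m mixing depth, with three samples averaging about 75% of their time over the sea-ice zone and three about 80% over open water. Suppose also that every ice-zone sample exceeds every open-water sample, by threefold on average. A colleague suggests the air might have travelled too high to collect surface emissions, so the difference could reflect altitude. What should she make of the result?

If I imagine her conclusion proving wrong despite clean blanks and good exhaust exclusion, the step I would suspect is the labelling of the air, which neither control can check. A trajectory can cross sea ice while the air sits above an inversion, cut off from the surface, so the colleague's mechanism is real.

Here, though, the air travels mostly at 100–300 m within a 500 m mixed layer. Turbulence typically stirs such a layer in roughly tens of minutes to a few hours, while these air masses spend about four days over their assigned surfaces. Both groups also travel at the same heights. For altitude to explain a threefold contrast, the modelled mixing would have to be badly and persistently wrong for one group. Shallow stable layers over ice are the likeliest such error, but they would isolate the air from ice-zone emissions and tend to weaken the enrichment she sees. I don't think that explanation holds up.

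I also wonder whether the label hides a different source. The sea-ice zone includes leads and productive marginal water, and it can border seabird colonies. A chance colony plume could raise one sample, but it would have to recur across all three 50-hour collections to produce this separation. Nothing given suggests that, and she can check it on the trajectories she already has. Leads and marginal water simply belong to the region being tested.

I would take the result as evidence that the sea-ice zone is a stronger source of water-soluble organic nitrogen aerosol than open water, with about threefold higher concentrations in these six samples. She can answer her colleague by reporting the matched trajectory heights alongside the mixing depth, and she should attribute the enrichment to the zone as a whole rather than specifically to the ice.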